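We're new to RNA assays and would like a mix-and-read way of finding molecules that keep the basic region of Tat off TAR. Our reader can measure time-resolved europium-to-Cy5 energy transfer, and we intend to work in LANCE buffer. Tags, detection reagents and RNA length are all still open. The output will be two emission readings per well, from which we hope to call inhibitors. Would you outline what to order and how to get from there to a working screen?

Order a FLAG-tagged Tat peptide, europium anti-FLAG and a 31-nucleotide TAR hairpin with 5′ Cy5 and two stabilizing substitutions. Put FLAG at the N terminus, and keep a few native residues around the binding motif. Also get identically labeled binding-site mutants of both partners, and unlabeled wild-type and mutant competitors.

Expect a modest signal, some five to ten times background, which known inhibitors will suppress. You could get far more light from biotinylated peptide and europium-streptavidin, but that signal survives deletion of the RNA's binding bulge and yields poorly even to a several-thousandfold excess of competitor. Putting biotin on the RNA doesn't cure the bulge independence. The 59-nucleotide TAR is similarly deceptive, remaining bright with no bulge.

Spend your first plate on specificity. Take 665 nm emission over 615 nm emission, with no-peptide wells as the baseline, and ask three questions. Does each labeled mutant take you well toward baseline? A little signal will remain with the bulge-deleted hairpin. Does excess unlabeled wild type compete? Ten times as much unlabeled peptide should remove about 70%. Do unlabeled mutants fail to compete? You need a yes to all three.

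Concentrations come next. Vary peptide and RNA against each other, and you should approach a plateau at 50 nM apiece. Run a separate antibody series, where the peak is at 2.5 nM and higher amounts cost you signal. For screening, a half hour with compounds followed by a half hour with antibody works.

Judge plate quality by Z′ between untreated and competitor-treated wells, since a baseline without peptide cannot demonstrate displacement. Take hits through a gel shift and then cell assays that control for viability and Tat-independent effects.

Let that first plate decide whether you continue. With three yeses, optimize. With any no, replace the detection system or RNA construct and ask again.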